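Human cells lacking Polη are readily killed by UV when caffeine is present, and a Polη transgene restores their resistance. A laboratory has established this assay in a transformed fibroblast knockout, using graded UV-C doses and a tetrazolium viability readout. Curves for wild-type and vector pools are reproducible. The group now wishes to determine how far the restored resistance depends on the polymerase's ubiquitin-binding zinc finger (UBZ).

Most investigators would first make a substitution such as D652A, verify expression and loss of binding, and compare its curve with the two controls. Both checks can pass while the conclusion is exaggerated. UBZ point mutants may build up poorly on chromatin and leave cells much more sensitive than removal of the entire domain does.

Begin, therefore, with two ways of eliminating binding. One is the point mutant. The other, which matters most, is Polη 1–511 supplied with a replacement nuclear localization signal at its C terminus. Add a full-length construct with only PIP2 disabled, since this PCNA-binding box is also absent from the fragment. Its loss alone has little effect on rescue.

Next, allow for overlapping functions. Polη tolerates mutation of one or two of its boxes, PIP1, PIP3 and PIP2, near residues 443, 483 and 707, but is impaired without all three. Convert their conserved hydrophobic residues to alanine and compare the full-length triple mutant with the fragment lacking functional PIP1 and PIP3. A further drop in the fragment's rescue is evidence that the UBZ contributes.

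Then locate each protein in irradiated and control cells. Mild detergent yields the soluble fraction, micrococcal nuclease releases the chromatin fraction, and the remaining pellet is the insoluble fraction. Immunoblot these with whole-cell lysate. Foci are an unreliable proxy, because chromatin-bound, protective PIP2 mutants do not form them.

Finally, determine the dose D that leaves 37% survival in stable pools of comparable expression. The fraction of rescue lost is [D(wild type) − D(construct)]/[D(wild type) − D(vector)].

A chromatin-depleted point mutant that underperforms the fragment has a defect beyond their shared inability to bind ubiquitin. In that event, estimate the contribution from the fragment versus the PIP2 mutant, and anticipate partial dependence. Matching rescue with normal chromatin association strengthens the simple interpretation.

The extra defect has no proven mechanism and may vary with substitution and assay. The fragment is also imperfect, since it sheds RAD18-binding, REV1-binding and regulatory sites. Extend this design to other proteins only where deletion preserves folding and core activity.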